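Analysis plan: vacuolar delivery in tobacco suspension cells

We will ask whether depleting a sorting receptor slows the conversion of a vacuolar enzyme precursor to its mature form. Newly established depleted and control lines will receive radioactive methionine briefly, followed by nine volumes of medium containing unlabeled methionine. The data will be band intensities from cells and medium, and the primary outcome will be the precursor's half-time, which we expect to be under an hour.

Dilution may leave incorporation running, which would hide early precursor loss and inflate the half-time. Because this is untested in our lines, we will first sample both at 0, 5, 10, 20 and 30 minutes, with and without cycloheximide. Unless the summed signal of all forms stays flat without it, every culture's chase medium will contain the lowest dose that stops incorporation. We will not substitute normalization to the peak, since transport begins before then. Half-times will be ln(2)/k from exponential fits, and we will compare late slopes for drug effects.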